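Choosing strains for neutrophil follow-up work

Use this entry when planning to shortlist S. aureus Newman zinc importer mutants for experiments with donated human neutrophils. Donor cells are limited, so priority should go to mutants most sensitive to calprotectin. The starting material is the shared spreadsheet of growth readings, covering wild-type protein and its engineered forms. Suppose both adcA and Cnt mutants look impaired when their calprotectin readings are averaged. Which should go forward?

Every spreadsheet value comes from growth in the metal environment created by one particular protein. Averaging across proteins can therefore promote a mutant for a weakness that native calprotectin doesn't expose.

1. Split the readings by protein before ranking anything. At 480 µg/ml in the standard broth and buffer medium, Newman's adcA mutant underperforms its parent with zinc-only calprotectin but is not detectably impaired with wild type. Cnt mutants are impaired with wild type and both site variants.
2. Find or run a wild-type dose series for each mutant beside its parent, because neutrophils carry the protein with both sites intact.
3. Divide each density by the strain's no-protein density, then take the mutant-to-parent ratio at each dose. This separates calprotectin sensitivity from baseline growth.
4. Include a mutant lacking both importers, since a healthy single mutant can conceal a backup function.
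5. Keep each variant on its own sheet, where it can help identify which withheld metal matters.

Rank by the wild-type ratios. If only the variant singles out adcA, advance the Cnt mutant first and pursue AdcA through the double mutant.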